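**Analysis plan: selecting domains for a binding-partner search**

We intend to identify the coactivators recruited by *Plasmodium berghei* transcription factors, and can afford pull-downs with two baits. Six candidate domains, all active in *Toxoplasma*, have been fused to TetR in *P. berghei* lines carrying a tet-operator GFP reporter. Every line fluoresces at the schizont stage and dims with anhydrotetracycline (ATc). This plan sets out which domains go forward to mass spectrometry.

The natural first choice is the pair that dims most. However, TetR alone can give repressible expression in this parasite, so both baits could be inactive despite working in *Toxoplasma*. That baseline is known from one reporter design, so we will measure ours. We will compare single-copy fusions with a TetR-only line matched for locus, promoters, reporter, protein level and stage. From untreated means, we will calculate (fusion − wild type) / (TetR-only − wild type), using fusion minus TetR-only if the denominator approaches zero. Only domains significantly exceeding TetR-only across independent experiments will qualify as baits.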